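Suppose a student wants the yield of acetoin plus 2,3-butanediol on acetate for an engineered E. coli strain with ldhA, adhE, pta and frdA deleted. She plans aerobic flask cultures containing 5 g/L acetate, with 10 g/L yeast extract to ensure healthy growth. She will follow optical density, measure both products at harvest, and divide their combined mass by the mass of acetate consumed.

**Question 1. Would vigorous growth and a good titer justify her calculation?**

They would not. Yeast extract is a substrate too, and this strain makes almost as much product from it when acetate is left out. Her ratio would greatly overstate the yield.

**Question 2. Is it enough to subtract a culture grown without acetate?**

That makes the answer honest, but the answer will be close to zero. To get production that depends on acetate, she needs a defined medium with vitamins, 5 g/L acetate and 0.88 g/L aspartate, supplied once at inoculation. Merely dropping the yeast extract fails, because the strain cannot grow at that acetate concentration without amino acids.

**Question 3. What should she calculate after changing medium?**

Net yield equals diols with acetate minus diols without acetate, all divided by acetate consumed. She should expect a difference near 0.25 g/L, with almost a third of the gross titer still being background. She should therefore run the defined medium both with and without acetate and report the net yield.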